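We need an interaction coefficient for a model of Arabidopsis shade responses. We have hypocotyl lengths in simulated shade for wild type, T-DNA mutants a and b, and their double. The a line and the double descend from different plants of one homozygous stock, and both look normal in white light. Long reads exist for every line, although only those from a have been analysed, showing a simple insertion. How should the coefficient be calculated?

With y as mean log length, the interaction is I = y(ab) − y(a) − y(b) + y(WT).

This subtraction assumes that a brings identical flanking DNA into both lines. PCR homozygosity cannot ensure that, because sibling plants may carry different adjacent rearrangements that have no visible effect in white light. If only the double inherited one, with effect d in shade, the calculation returns I + d. Replication cannot remove d.

The reads provide a check because depth scales with copy number. A diploid has two copies, a heterozygous duplication makes three, and a homozygous one makes four. Windowed depth divided by the genome-wide median therefore approaches 1, 1.5 or 2.

Compute this for every line, from the generation measured, over several hundred kilobases on both sides of the insertion. Assemble each locus separately and resolve breakpoints with split reads. Evidence is too sparse to assume that mismatches are rare.

Estimate I from structurally matched lines, then confirm it with single and double mutants carrying an independent a allele, since even a shared rearrangement could interact with the knockouts.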